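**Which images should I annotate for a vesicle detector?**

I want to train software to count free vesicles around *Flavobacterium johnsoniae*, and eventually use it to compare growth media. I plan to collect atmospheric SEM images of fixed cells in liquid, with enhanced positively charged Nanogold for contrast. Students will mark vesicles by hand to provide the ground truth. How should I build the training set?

These images arise from electrons scattered back by heavy metal near the window, so annotators see what the stain reveals. Enhanced gold reveals cells and filaments but leaves free vesicles indistinct. Your detector would inherit the omissions.

Add the full modified NCMIR counterstain after enhancement. Wash with 0.15 M cacodylate/2 mM calcium chloride, pH 7.4, then use that buffer for 2% osmium tetroxide/1.5% potassium ferricyanide (20 minutes). Follow with filtered 1% thiocarbohydrazide (20 minutes) and aqueous 2% osmium tetroxide (30 minutes). Finish with 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Use a fume hood, rinse between treatments with double-distilled water, and image in glucose solution.

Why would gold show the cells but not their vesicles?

The reason is unknown. Osmium stains lipids, so the counterstain may help by adding membrane contrast, but that is only a possibility. It does make vesicles countable.

Check a vesicle-rich strain with and without counterstain, and stain plain medium so that students can recognize precipitates. Then annotate only counterstained images, and prepare later samples identically.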